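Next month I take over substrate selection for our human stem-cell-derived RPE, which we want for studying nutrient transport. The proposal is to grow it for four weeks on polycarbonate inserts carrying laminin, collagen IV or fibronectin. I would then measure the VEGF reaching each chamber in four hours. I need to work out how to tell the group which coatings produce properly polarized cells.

My instinct is to cut any coating without a basal VEGF excess, but secretion ratios and membrane polarity can disagree. In primary pig RPE after 28 days on polyester in 10% serum, laminin gives an approximately even four-hour split and poly-D-lysine an apical excess, while bestrophin-1 (BEST1) is basolateral on both. Whether human cells on polycarbonate do likewise is unsettled, so I should check before cutting anything.

I will convert VEGF concentrations to amounts using the chamber volumes. Then I will stain 10 µm cryosections for BEST1, image at 63× and calculate (basolateral intensity/area) ÷ (apical intensity/area). A coating scoring above one stays in contention even with flat VEGF. I will show the group both numbers, together with resistance and morphology.

The porcine recipe is my starting point: 20 µg/mL laminin at 100 µL/cm², with 10% serum for three days and 5% thereafter. BEST1 localization at 5% is unproven even in pig cells. I will pilot that recipe and adopt it if our line shows basolateral staining, good resistance and a regular cobblestone monolayer.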